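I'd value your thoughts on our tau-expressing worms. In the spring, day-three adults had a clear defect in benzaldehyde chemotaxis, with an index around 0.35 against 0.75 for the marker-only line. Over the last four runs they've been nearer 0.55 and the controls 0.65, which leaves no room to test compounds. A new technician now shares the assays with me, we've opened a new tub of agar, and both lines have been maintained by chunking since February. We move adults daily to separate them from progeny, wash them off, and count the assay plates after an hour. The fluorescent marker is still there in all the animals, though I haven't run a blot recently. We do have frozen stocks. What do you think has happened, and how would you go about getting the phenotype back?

I suspect the tau line has drifted. Months of chunking favor animals that grow faster because they express less tau or carry suppressors, and the marker can stay bright while tau falls. The smaller drop in your controls suggests an additional assay problem, perhaps agar or handling.

Thaw both lines now and grow them for about three generations without starvation. Then compare thawed and current animals as day-three adults, blind, with four plates each on three days. Blot the same cohorts for total tau. If thawed animals show the defect, replace the working stocks. Lower tau in the current line would indicate silencing or copy loss, while equal tau would suggest a modifier.

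If thawed controls also sit near 0.65, have both of you assay one split population on the new agar and on the old or a borrowed lot. Use fresh benzaldehyde, since it oxidizes in opened bottles, and compare your transfers, washes and waiting times. Watch for stray progeny, because young animals would dilute the defect. Should the thawed tau line also look mild, check the incubator temperature and try day-five adults.

Once the gap returns, freeze plenty of vials, maintain by picking, and rethaw every two months. For compound testing, set acceptance limits beforehand, such as controls of at least 0.7 and an untreated gap of at least 0.3.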